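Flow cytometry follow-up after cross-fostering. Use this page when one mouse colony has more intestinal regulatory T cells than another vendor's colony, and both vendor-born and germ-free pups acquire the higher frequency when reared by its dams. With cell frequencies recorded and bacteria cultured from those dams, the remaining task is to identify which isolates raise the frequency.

1. Choose recipients from the high-frequency colony. Fostering passes on a community, whereas single isolates may require partners absent from vendor and germ-free animals.

2. Abolish the elevation with an antibiotic that leaves some residents, so partners can persist. Verify that it stays abolished after withdrawal through your staining date.

3. End treatment and give each group one isolate, so that recovery can be attributed.

4. Stain untreated and antibiotic-only colony mates alongside them, since these define full and zero restoration. Pursue isolates that lift frequencies above the antibiotic-only level.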